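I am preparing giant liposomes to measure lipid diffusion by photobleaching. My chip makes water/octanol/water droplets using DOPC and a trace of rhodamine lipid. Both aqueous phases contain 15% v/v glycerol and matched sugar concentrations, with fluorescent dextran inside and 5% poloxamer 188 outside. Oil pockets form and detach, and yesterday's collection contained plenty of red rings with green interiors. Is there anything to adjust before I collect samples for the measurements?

An octanol double emulsion becomes a useful vesicle only if its membrane survives the departure of the oil. In glycerol-free solutions, 5% poloxamer can cause rupture at that stage, although outcomes vary widely among labs for unexplained reasons. Where that happens, 0.1% w/v is worth trying. Your solutions both contain 15% glycerol, and 5% poloxamer is a customary, workable choice in such recipes. Your filled rings agree with that, so keep the formulation.

Run the chip at yesterday's settings and allow the pockets to detach as before. Inspect a small aliquot in both fluorescence channels, as you would for any preparation, to confirm that the day's vesicles hold dextran. Choose round, filled vesicles with no visible oil cap, because a cap holds labeled lipid that could distort recovery.

Then record prebleach frames, bleach a small membrane patch and follow its recovery at constant temperature. Correct for bleaching during imaging with an unbleached vesicle, and fit a model appropriate to your spot geometry.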